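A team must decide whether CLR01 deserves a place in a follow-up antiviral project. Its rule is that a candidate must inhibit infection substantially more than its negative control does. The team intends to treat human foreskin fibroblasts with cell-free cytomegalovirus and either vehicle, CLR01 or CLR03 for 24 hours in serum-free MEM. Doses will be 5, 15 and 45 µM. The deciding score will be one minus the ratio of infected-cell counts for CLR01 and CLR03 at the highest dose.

**Can the proposed score support the decision?**

It cannot, because it treats 45 µM CLR03 as inert. Beyond about 17 µM, that compound reduces these cells' metabolic viability within a day, while CLR01 is tolerated at 50 µM. Any resulting fall in the control count would shrink the score and could cost a good candidate its place.

**Would a normal infected-cell count in the control wells settle the matter?**

No, infection can appear unchanged in cultures whose viability has dropped. The team needs parallel MTT measurements and nuclear counts under the assay conditions. An acceptable CLR03 dose resembles vehicle on both, as well as on infection.

**What should determine whether CLR01 advances?**

The score should come from the equal-dose pairs at 5 and 15 µM. Both exceed the roughly 2 µM at which CLR01 can halve infection, so a specific effect has room to show. The 45 µM CLR01 result belongs in the report as controlled by vehicle only. The team should apply its advancement rule to the two lower pairs.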